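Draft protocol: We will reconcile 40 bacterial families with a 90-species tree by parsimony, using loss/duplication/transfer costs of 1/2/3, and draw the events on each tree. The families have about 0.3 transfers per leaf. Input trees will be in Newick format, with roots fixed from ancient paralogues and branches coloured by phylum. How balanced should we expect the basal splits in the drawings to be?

Comments: A cost minimiser with a cheap, flexible event probably accepts wrong alternatives too readily. When reconciliation chooses roots, that is a reason to prefer 1/2/5, and heavy transfer still sends them tipward, making minimal ancestor deviation the better method.

All of this requires a search among roots. Yours are fixed beforehand, so the basal splits will be exactly as balanced as those supplied. The higher transfer cost isn't known to improve event assignments, so proceed as drafted.

1. Load the species tree and the rooted gene trees.
2. Reconcile at 1/2/3 with the supplied roots.
3. Draw the events and state the costs in the legend.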